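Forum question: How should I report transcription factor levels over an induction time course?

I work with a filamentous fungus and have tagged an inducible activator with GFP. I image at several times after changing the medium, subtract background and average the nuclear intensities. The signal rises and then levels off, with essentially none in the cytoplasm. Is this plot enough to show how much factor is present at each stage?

Best answer: Pair every imaging time with an anti-GFP Western blot that separates the whole fusion from free GFP. Cells can degrade the factor and leave its tag fluorescent, so a plateau can conceal a decline. Empty-looking cytoplasm is no guarantee, because in at least some fungi the released tag seems to stay nuclear. The evidence for that is limited, and imaging a GFP-only strain will help you judge your own organism.

Freeze material from the culture as you image it, and extract cold with protease inhibitors. Load around 20 µg per lane beside an untagged control, and do not trim off the 27 kDa region. Using unsaturated exposures, divide the full-length band by all GFP-specific bands combined.

A consistently high ratio supports your plot. A falling ratio means you should report the full-length band, normalized to loading, and blot nuclear fractions if the claim concerns nuclei. Fusions differ, so check each one.

Without a blot, write that nuclear GFP fluorescence persisted, and that the amount of intact factor is undetermined and may have decreased.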